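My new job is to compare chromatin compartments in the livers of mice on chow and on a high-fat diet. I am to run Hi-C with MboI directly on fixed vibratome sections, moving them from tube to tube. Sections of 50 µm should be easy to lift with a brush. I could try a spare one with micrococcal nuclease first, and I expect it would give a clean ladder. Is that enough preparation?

Cutting thick and trusting a nuclease ladder is the natural approach, but it would mislead me. Micrococcal nuclease digests 50 µm fixed liver well, whereas MboI digests floating sections poorly beyond about 10 µm. The check therefore has to use MboI itself, with crosslinks reversed and uncut DNA in the neighboring gel lane. Handling is no reason to stay thick, since thin sections survive the whole protocol, hot SDS included. For both diets, I will fix for 4 h at 17°C in 1% paraformaldehyde and section at 8–10 µm.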